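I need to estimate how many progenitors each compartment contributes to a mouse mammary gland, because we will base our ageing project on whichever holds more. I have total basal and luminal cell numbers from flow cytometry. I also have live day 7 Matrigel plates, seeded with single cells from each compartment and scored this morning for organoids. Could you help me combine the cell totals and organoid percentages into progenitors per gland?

A clone is seen only if it grows large enough, and luminal clones tend to be small. Your percentages could therefore halve the luminal total and point you toward the wrong compartment.

Before multiplying, harvest all wells individually, blank-looking ones included, and transfer each dissociated harvest to a secondary colony assay. Multiply each compartment's cell total by its proportion of colony-yielding wells. This estimates how many recovered cells show progenitor activity after culture. List colony output per clone separately, since a compartment can hold many progenitors that each produce little.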